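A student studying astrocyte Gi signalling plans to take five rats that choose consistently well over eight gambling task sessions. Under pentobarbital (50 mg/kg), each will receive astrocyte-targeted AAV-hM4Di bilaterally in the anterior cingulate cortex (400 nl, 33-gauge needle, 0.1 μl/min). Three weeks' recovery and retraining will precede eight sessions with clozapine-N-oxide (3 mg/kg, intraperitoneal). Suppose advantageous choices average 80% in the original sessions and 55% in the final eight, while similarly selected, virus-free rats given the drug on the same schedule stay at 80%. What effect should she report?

Your two groups share selection, schedule and drug, so start with what that cancels. Choosing good performers invites regression towards the mean, and clozapine-N-oxide can have effects of its own through conversion to clozapine. Either should also have pulled down the virus-free rats. They stayed at 80%, so neither plausibly explains the fall.

What does not cancel is anaesthesia, injection and viral expression, since both the original sessions and the comparison rats lack all three. To explain your result, these would have to cause a lasting 25-point loss in a well-learned task, despite three weeks' recovery and retraining. That would imply substantial cortical dysfunction. A single pentobarbital dose will have long cleared, and 400 nl delivered slowly through a 33-gauge needle normally leaves little damage. Heavy viral expression can make astrocytes reactive, and the titre isn't given, but hM4Di generally does little without its ligand. A small contribution is possible, while one this large is unlikely. Your retraining records offer a free check, since performance should be back near 80% before the first dose. If it were already near 55%, the interpretation would change.

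I would report a 25-percentage-point fall in advantageous choices, from 80% to 55%, against no change in drug-treated controls, most plausibly caused by activating astrocytic hM4Di in the anterior cingulate cortex. Show the five rats' individual values with their drug-free retraining scores, and state that the controls were virus-free.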